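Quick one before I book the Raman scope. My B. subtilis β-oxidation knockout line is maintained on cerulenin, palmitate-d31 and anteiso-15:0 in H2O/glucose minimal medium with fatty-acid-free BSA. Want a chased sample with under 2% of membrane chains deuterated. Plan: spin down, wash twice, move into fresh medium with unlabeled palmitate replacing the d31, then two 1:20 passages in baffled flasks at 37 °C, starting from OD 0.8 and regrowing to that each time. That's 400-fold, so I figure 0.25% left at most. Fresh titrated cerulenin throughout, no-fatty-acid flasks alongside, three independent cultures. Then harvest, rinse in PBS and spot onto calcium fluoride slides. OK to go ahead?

The 0.25% estimate holds if the starting cells are the only meaningful source of label and the final culture contains a similar amount of lipid per volume. Some starting chains are already unlabeled anteiso-15:0, so the calculation is conservative, with an eightfold margin below the target.

BSA binds palmitate and could carry d31 into the chase, while insoluble fatty acid salts could pellet with the cells. Two washes should remove most albumin, however, and any surviving material undergoes the same serial dilution. To reach 2%, the washed pellet would need to carry roughly seven times its entire membrane chain content as extra label, which is implausible. Label adsorbed to the original flask stays behind, and fatty-acid-free BSA adds no deuterated chains of its own.

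Recycling of old chains cannot increase their number. The knockout limits their breakdown, but the calculation already assumes that none are destroyed. Any deuterium released would be swamped by ordinary water. If cerulenin decayed, bound to albumin or selected resistant cells, renewed synthesis from glucose would make unlabeled chains. Fresh titrated drug and the no-fatty-acid flasks address that escape anyway. Fatty acid turbidity could inflate the OD, but it would have to account for most of the reading to use up the margin.

The final handling adds no label either. The PBS rinse reduces medium background, and calcium fluoride contributes little in the C–D stretching region, at roughly 2,050 to 2,250 wavenumbers. Residual albumin could add C–H signal, and the remaining C–D signal may be undetectable, but the claim of under 2% rests on dilution and does not depend on an absent peak.

The risk of exceeding 2% deuterated chains is very low, and roughly 0.25% or less is a reasonable expectation. Go ahead as planned and book the scope.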